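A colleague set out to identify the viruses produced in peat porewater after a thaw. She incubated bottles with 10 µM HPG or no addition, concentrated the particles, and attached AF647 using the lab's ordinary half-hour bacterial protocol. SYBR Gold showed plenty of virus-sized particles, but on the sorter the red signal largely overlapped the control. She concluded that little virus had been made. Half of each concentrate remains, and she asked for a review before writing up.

The overlap does not yet show low production. Virions lie close to the instrument's detection limit, and a reaction that makes bacteria obvious may leave labeled viruses indistinguishable from background. The most useful change is a much longer, oxygen-free click with very little dye.

It is natural to fear that hours in copper will add background and ruin the DNA. However, removing oxygen maintains Cu(I) and should restrain damage, while dilute dye probably sticks less. Together these conditions can give brighter particles, a darker background and DNA that still sequences.

She should rinse both remaining concentrates three times on 100 kDa filters with 0.02 µm-filtered PBS, and purge all buffers and reagents with argon. Each freshly mixed reaction, about 250 µL, should contain 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. It should run for six hours at room temperature in a nearly full, closed tube away from light. A portion of each concentrate should get 30 minutes for comparison.

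Next she should remove the reagents on 100 kDa filters, stain with SYBR Gold, store at 4 °C and sort within 12 hours. With instrument settings fixed, each gate on AF647 versus side scatter should come from the time-matched no-HPG control, which also reveals chlorophyll. Once microscopy confirms both stains on sorted particles, she can freeze them in liquid nitrogen, lyse with alkali and perform multiple displacement amplification.

Support for this recipe is limited to coastal water, and the role of each ingredient is unsettled. Her own separation from controls should decide the duration, along with contig recovery at matched particle counts and read depth. RNA viruses and genomes below 10 kb will remain hard to recover, and any claim about genome integrity or infectivity needs a separate test.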